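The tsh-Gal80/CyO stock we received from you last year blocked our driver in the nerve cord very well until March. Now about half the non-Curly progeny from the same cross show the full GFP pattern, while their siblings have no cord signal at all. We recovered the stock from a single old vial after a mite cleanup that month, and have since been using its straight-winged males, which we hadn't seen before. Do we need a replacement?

Probably not, as the fully blocked siblings show that the Gal80 still works. The 1:1 split suggests that your straight-winged males are heterozygous, most likely carrying a stray second chromosome picked up during the cleanup. A CyO chromosome whose curl no longer shows would give the same result. Either way, half their progeny inherit no Gal80 but still have straight wings.

The quickest fix is to cross five to ten Curly males singly, first to virgins of a clean balancer stock such as Sco/CyO and then to your driver and reporter. Keep only lines from males whose non-Curly test progeny all lack cord signal, scoring about ten each and confirming that brain GFP is present. From the matching balancer cross, intercross the Curly, non-Sco offspring to rebuild the stock. The test matters because some Curly flies may now carry the stray chromosome instead of Gal80.

If no Curly flies remain, cross the straight-winged males to the balancer and test their Curly sons in the same way. About half should pass. If none does, or you can't spare the month or so, we can send a fresh copy.

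Please treat experiments since March as containing mixed genotypes unless you checked each animal's cord. Keep the rebuilt stock in duplicate, and retest it if straight wings reappear.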